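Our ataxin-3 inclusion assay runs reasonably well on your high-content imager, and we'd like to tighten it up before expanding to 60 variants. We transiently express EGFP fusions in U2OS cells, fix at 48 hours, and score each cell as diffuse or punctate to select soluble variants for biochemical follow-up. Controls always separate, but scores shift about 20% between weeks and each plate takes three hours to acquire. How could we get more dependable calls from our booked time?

I'd score inclusions at matched expression levels. Aggregation depends steeply on concentration, so weekly differences in transfection are the likeliest source of your drift.

Try this on existing images first. Bin cells by background-subtracted total EGFP intensity, plot the punctate fraction per bin, and compare variants within a window they all populate. If the weeks converge, you've found the cause. This also stops poorly expressed variants from passing as soluble. If drift remains, check illumination with a fluorescent reference slide, then standardize seeding density, passage range and fixation time.

To shorten acquisition, try a 20x objective, 2 by 2 binning, one plane, hardware autofocus, and just the nuclear and EGFP channels. Aim for 300 to 500 qualifying cells per well, which gives a sampling error of two to three percentage points. Image one plate both ways to confirm that small puncta remain detectable, then lock the settings with the inclusions unsaturated.

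For the 60 variants, spend the saved time on three independent transfections with duplicate wells, varying positions and normalizing to both controls on every plate. Fixed plates keep for a week in PBS in the dark at 4°C, so you can batch them into one booking.

Before committing to purification, check your shortlist by soluble/pellet blot with untagged or small-tag constructs, because EGFP can alter solubility and diffuse cells can still contain small aggregates.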